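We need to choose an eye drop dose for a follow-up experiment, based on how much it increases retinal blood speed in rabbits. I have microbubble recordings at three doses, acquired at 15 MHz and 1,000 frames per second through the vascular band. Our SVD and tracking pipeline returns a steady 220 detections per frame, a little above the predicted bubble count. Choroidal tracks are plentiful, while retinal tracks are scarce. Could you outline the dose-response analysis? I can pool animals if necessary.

Recover the retinal tracks before fitting anything. A constant 220 suggests that every frame hits a detection cap. Even a cap above the predicted count can discard most of a faint layer, probably because brighter artifacts and choroidal bubbles take priority. Pooling would preserve that bias.

1. Switch off the cap for one recording per dose, leaving other settings alone. Retinal branches that become visible above the vitreous background establish a processing loss. False detections make these maps unsuitable for speed estimates.
2. Denoise all recordings alike. Perform phase-correlation registration, followed by SVD on approximately 800 frames with the cut at the first inflection. Should tissue linger, add a high-pass filter, remembering that 50 Hz removes axial speeds under about 2.5 mm/s and could inflate your averages. Then subtract one standard deviation of vitreous intensity throughout.
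3. Sort flow by Doppler sign and localize each direction uncapped, trying a 3 × 3 Gaussian kernel first. Use optimal assignment and a minimum track length of 10 consecutive frames.
4. Confirm that counts vary plausibly, the two layers separate and the vitreous holds almost nothing.

Then calculate retinal speed per eye and fit it against dose. Treat eyes still lacking tracks as missing measurements that need investigation.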